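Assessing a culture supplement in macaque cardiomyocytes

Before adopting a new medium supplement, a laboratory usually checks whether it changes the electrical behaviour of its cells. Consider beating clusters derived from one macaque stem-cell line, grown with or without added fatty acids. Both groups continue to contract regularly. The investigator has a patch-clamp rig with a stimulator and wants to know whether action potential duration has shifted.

Driving both groups at one frequency gives only part of the answer. If the supplement changes how voltage drifts between beats, natural action potentials begin from different voltages, probably with different channels available. An early stimulus can erase that distinction and the duration difference with it.

Treat free-running and driven APD90 as two planned tests, and adjust significance accordingly. Record a minute or two without injected current, then stimulate near 1 Hz, going lower if the intrinsic rhythm allows. Count the clusters that follow, since higher frequencies preferentially exclude those that repolarise slowly. For each mode, average ten or more successive steady beats, measuring duration, maximum upstroke velocity and voltage at take-off. The diastolic trough is no substitute for take-off.

A difference confined to natural beats deserves attention if it persists at comparable cycle lengths. A slower upstroke and a raised take-off voltage that normalises during stimulation point towards diastole as its source. Evidence for this masking is sparse and comes from human cells, so the paired recordings must establish whether it applies here.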